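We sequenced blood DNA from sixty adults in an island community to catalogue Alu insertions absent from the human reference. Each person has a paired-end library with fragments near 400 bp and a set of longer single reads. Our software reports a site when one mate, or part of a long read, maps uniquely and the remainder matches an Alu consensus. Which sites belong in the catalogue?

Any Alu-like sequence can supply that match. Alu descends from 7SL RNA, so 7SL loci qualify, yet masking Alus leaves them exposed. Therefore exclude all candidates within 200 bp of RepeatMasker 7SLRNA annotations.

Mates also reach reference Alus from a fragment away, and unusually sized fragments then mimic insertions beyond any small pad. Therefore discard pair-only calls within one fragment length of annotated Alus, here 400 bp or somewhat more. Long, uniquely anchored split reads are independent of fragment length and skip this second mask. Neither width is proven optimal, so check for leftover clustering outside each.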